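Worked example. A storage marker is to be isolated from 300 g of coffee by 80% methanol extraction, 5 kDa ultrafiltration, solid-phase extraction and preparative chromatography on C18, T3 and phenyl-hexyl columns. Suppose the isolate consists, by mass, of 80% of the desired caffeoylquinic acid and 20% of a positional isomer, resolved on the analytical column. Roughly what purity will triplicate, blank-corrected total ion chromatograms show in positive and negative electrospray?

Purity from a total ion chromatogram is the target's peak area divided by the summed areas of all sample peaks. It approximates mass purity when the components give similar signals per unit mass.

We should therefore ask whether the impurity could ionise so poorly that the isolate looks purer than it is. For an 80:20 mixture to appear 95% pure, the impurity would need to give only about one-fifth of the target's response. That is implausible for this pair. Positional isomers of caffeoylquinic acid have the same molecular mass, about 354, and the same carboxyl, phenolic and ester groups. Both readily give a deprotonated ion at m/z 353 in negative mode, and protonated or sodiated ions at m/z 355 or 377 in positive mode. They may fragment differently, but the total ion current also counts fragments within the scan range. Because the column resolves them, the impurity appears as its own peak, which blank correction will not remove.

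Small response differences can arise from structure and solvent composition at elution. As a rough illustration, an isomer response 20% lower gives 80/(80 + 16), or 83%, while one 20% higher gives 80/(80 + 24), or 77%.

The triplicate chromatograms will show roughly 80% purity in both modes, with a second peak accounting for roughly 20% of the area.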